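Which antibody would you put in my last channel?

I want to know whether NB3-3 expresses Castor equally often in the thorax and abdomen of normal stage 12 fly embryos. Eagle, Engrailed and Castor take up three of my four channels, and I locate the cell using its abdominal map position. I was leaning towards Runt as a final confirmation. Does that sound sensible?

Give that channel to Msh. Where the abdomen has four Eagle-positive precursors per hemisegment, the stage 12 thorax has five, and the additional neuroblast sits exactly where you are looking. Runt, Eagle and Engrailed cannot distinguish this cell, proposed as NB3-4, from NB3-3, so you would score Castor in the wrong lineage.

NB3-4 expresses Msh. Read thoracic Castor in its Msh-negative, Eagle-positive lateral neighbour, which is NB3-3. Only one study supports this so far, so check that the medial Msh-positive partner appears in your thoracic segments and is missing abdominally.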